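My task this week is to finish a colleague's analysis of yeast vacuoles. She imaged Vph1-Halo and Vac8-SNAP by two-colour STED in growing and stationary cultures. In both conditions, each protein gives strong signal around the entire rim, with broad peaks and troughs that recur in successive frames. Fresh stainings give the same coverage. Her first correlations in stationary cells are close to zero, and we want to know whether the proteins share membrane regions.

A hasty verdict would dismiss these low coefficients as a labelling artefact and send me off to rebuild the strain. That artefact arises when a scarce protein appears as chance dots in STED, and noise drags r towards zero. The remedy then is confocal GFP for that protein, with Halo and STED for the membrane marker.

Our proteins, however, both cover the whole rim strongly in both conditions. Stable peaks argue against photon noise, while continuous coverage across stainings argues against sparse labelling. I will keep both STED channels and their finer resolution.

I will check registration, trace each vacuole in the Vph1 channel and sample both background-corrected intensities along the contour. Then I will calculate Pearson's r and compare it with values from circularly shifted profiles. I will match vacuole sizes, examine contacts separately and report the distributions alongside intensity.

If r stays near zero and within the shifted range, I will report that the two proteins show no detectable linear co-variation along these membranes at this resolution.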